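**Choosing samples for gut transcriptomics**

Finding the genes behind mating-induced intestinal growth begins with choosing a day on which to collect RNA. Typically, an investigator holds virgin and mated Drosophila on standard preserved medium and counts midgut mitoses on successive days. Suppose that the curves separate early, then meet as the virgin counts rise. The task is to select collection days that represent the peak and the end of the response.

Converging curves need not mean that the response has ended. Microbial slime can build up in virgin vials despite preservatives, driving divisions in the controls and distorting any later expression comparison.

Before choosing dates, inspect the medium daily. Where film develops, double Nipagin from 1.5 to 3 g/L in both groups, match the solvent, and renew the food every one to two days. Because only practical experience supports this dose, check surface cleanliness, survival and egg output. Repeat the time course, and choose collection days only once virgin counts remain low.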